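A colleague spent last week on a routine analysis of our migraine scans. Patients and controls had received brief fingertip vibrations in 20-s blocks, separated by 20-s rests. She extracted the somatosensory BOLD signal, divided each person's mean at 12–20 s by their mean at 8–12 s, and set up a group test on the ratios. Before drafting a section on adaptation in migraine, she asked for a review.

This ratio cannot isolate adaptation. Every vibration response has a negative tail, and those tails sum as the block continues. Patients with smaller tails would hold a higher plateau even if nobody adapted. Her early window may already contain some undershoot too.

She should move that window to 4–6 s, keep 12–20 s, and above all add the post-block offset at 26–30 s. All three should be percent change from a recovered baseline at −4 to 0 s. After comparing groups on each, she should retest the plateau in patients and controls matched on offset. Altered adaptation gains credibility if a gap remains and confidence intervals show comparable early responses and offsets.

The evidence for this explanation is limited, so she should try it on her own timing. She can model each event as 1 for one second and −0.20 for three, then convolve it with a single-gamma filter peaking at 5 s and with her stimulus train. Varying only the negative amplitude to mimic each group's offset will show, qualitatively, whether plateaus separate without adaptation.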